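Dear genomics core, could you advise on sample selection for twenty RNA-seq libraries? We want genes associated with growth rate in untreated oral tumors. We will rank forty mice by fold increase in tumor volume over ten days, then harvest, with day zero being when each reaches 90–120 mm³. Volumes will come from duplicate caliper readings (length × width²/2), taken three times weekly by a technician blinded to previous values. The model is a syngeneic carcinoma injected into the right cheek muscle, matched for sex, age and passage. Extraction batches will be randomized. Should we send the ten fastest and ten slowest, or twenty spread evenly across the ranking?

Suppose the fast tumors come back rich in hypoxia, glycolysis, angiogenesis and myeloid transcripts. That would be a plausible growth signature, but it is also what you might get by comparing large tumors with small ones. Before interpreting any signature, though, I would ask whether the ranking measures growth at all. Every ratio depends on a baseline of about 100 mm³, which is only some 6 mm across. The tumor lies within muscle, so that span includes normal cheek, and neither blinding nor duplication removes it. This makes the denominator doubtful, but it takes measurement to learn how doubtful.

Experimental comparison with imaging, though limited, shows that a cheek reading of this size can represent almost no tumor. Mice could then enter with very different burdens and be ranked on ratios that say little about their growth. You can check the background by having the technician measure a few uninjected cheeks blind.

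Please do not select libraries from the caliper ranking. Take CT baselines, using the opposite cheek to subtract normal tissue, and start each clock at an imaged volume well above the error between repeat scans. Scan again ten days later and calculate fold increase from imaged volumes only. Then send the ten fastest and ten slowest for the strongest contrast, bearing in mind that they will also differ in size.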